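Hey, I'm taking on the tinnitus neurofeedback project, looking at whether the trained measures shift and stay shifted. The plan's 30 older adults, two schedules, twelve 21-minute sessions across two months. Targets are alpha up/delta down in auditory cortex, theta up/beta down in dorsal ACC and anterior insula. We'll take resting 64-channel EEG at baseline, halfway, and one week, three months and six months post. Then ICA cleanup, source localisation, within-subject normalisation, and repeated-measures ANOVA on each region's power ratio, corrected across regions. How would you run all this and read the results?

I start with what a ratio cancels. A scaling factor common to both bands drops out, including normalisation to total power. Could a training effect drop out too, if both bands rose together? They would have to change by nearly the same proportion, whereas the training pushes them in opposite directions. A parallel rise would not be the trained shift, so ratios suit the question. I would plot the separate bands simply to show which moved.

Next I ask what distinguishes baseline from later visits besides training. People may arrive tense and later relax or get sleepy. Less muscle activity lowers beta and drowsiness raises theta, so these errors reinforce each other in theta/beta, and within-subject normalisation leaves them intact. They could rival a modest effect, although ICA and vigilance screening should reduce them. I would expect them to be widespread, with drowsiness also tending to lower eyes-closed alpha/delta, so both ratios rising preferentially in the targets would be hard to explain that way. Both schedules involve training, however, so neither excludes nonspecific change.

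I would keep time of day, eye condition, caffeine, cap placement and cleaning rules constant, with a settling period before each recording. I would analyse log ratios with time as the within-subject factor and schedule as the between-subject factor, correcting for sphericity and across regions, and use a mixed model if visits are missed. The planned contrasts would compare each later visit with baseline, with an untrained region as a check.

I would go ahead on that basis. A rise at one week shows a shift, and continued elevation over baseline at three and six months shows persistence. A nonsignificant decline alone does not. If a ratio stays flat, there is no evidence that the trained measure shifted at rest. Schedule comparisons will be rough with about 15 per arm, and crediting the feedback itself would require a sham group.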